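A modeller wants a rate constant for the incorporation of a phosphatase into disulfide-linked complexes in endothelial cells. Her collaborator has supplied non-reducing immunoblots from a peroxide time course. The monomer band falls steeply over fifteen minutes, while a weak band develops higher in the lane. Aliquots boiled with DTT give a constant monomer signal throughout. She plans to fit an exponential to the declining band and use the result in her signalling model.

The upper band gains far less than the monomer loses. Write total protein as V + H + X: visible monomer, monomer hidden from antibody, and complexes. Starting from fully visible monomer, fractional loss equals (H + X)/total. Reducing the lysate restores both terms, and H may dominate.

Instead, separate thiol-blocked samples unreduced, reduce each excised lane until detection plateaus, run it perpendicularly, and blot. The diagonal monomer spot D represents V + H. Off-diagonal spots at that height, totalling C, represent X. Hence X/total ≈ C/(C + D). Fit this semiquantitative fraction against time.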